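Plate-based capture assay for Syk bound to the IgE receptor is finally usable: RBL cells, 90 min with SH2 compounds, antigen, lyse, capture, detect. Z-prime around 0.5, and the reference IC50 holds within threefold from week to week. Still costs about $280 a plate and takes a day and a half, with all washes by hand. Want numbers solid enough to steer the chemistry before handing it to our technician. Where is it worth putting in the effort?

Put the effort into confirming what the signal means, then into the weekly drift. A Z-prime of 0.5 is adequate, but threefold variation will hide the modest gains chemists need to see.

Syk binding requires phosphorylated receptor ITAMs, so a Lyn inhibitor or a toxic compound will also score. Displacing Syk can itself expose the ITAMs to phosphatases, exaggerating potency, while reversible compounds can dilute out at lysis and allow rebinding. Take five or six compounds spanning your range and compare 15 with 90 minutes of pretreatment, with and without compound in the lysis buffer. Check receptor phosphorylation, receptor capture and viability alongside. If the ranking holds and broadly matches direct binding to the tandem SH2 domains, carry on.

For the drift, I'd suspect cells and stimulation first. Bank one passage, reserve single lots of IgE, antigen and antibodies, and fix the seeding density and sensitization time. Use antigen at about its EC80, time the stimulation exactly, and stop with cold lysis buffer containing fresh vanadate. Run ten-point, threefold dilutions in duplicate on two separate days, with a reference curve on every plate. Report potency relative to that reference, and use the repeats to tell the chemists what difference is believable.

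The one purchase I'd consider is a strip washer for the capture plate, since hand washing transfers badly between people. Titrate the antibodies once for savings, but leave the schedule alone and skip 384-well conversion unless throughput is limiting. If it is, rank compounds by fluorescence polarization with a labeled phospho-ITAM peptide and send only the best into cells, which also saves the most money.

For handover, write down acceptance limits, such as Z-prime of at least 0.4 and reference IC50 within twofold of its running geometric mean. Have the technician run your test compounds blind, twice. If they land within about twofold of your values, stop optimizing.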